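A faint band seems to say that import failed. Yet a protein with an HA detection tag can be nearly undetectable in plant organelles called peroxisomes while efficiently delivering RNA into them. The tag possibly causes it to be degraded or expelled after entry.

A flat trace is similarly deceptive at a repaired DNA break in yeast. New histones, the proteins that package DNA, are being installed, but their identifying acetyl mark does not accumulate, probably because enzymes promptly strip it off. Each reading mistakes a possibly short stay for a failure to arrive.

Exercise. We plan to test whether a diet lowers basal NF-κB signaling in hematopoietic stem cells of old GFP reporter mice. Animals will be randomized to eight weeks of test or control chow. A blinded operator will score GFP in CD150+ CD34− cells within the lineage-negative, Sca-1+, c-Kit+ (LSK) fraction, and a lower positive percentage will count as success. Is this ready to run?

Solution. The endpoint records only responders that remain in one category, so it will shift whenever their length of stay shifts. The gate corresponds to the organelle or repair site, and differentiation to removal. A diet that drives activated cells out could pass, while one that calms and retains them could fail.

For diets this is only a suspicion. With aging, however, the positive percentage can fall while signaling rises, possibly because strongly activated cells differentiate and weak activity is missed. The plan therefore needs a different primary endpoint.

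Use phospho-p65 in fresh pooled LSK cells, together with stem cell Il6 mRNA, IL-6R and TLR4. In each diet group, check inducibility with eight hours of 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Probe fate by plating 500 GFP+ or GFP− stem cells in methylcellulose and replating 5,000 cells after twelve days. Credit the diet only if the endogenous readouts decrease.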